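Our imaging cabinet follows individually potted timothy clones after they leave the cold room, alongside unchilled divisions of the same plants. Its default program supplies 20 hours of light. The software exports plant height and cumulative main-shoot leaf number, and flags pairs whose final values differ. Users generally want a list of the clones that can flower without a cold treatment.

Accepting every unflagged clone would put cold-dependent plants on that list. Timothy's leaf total often stays steady even when chilling determines whether it flowers.

1. Reset the cabinet to 16 h at 15–20 °C. The default daylength can let northern clones bypass cold.
2. Load divisions together after 0, 2, 10, 12 and 15 weeks at 4–6 °C in short days, so that all share the same growing conditions.
3. Inspect for heads for about 100 days, logging dates and failures. These observations decide the classification.
4. Sort tillers by hand into vegetative, elongating and generative, dissecting unclear tips. A tall, jointed shoot may still have a vegetative apex.
5. Compute generative percentages for main and side tillers separately, since side tillers need longer chilling.
6. Enter cold-requiring if heading needs chilling, facultative if chilling speeds or increases it, or unresponsive if heading is equally good without. Add the photoperiod, because the class can change with it.
7. Run northern and southern standards and repeat, as this procedure has had limited testing. Try longer days if nothing heads.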